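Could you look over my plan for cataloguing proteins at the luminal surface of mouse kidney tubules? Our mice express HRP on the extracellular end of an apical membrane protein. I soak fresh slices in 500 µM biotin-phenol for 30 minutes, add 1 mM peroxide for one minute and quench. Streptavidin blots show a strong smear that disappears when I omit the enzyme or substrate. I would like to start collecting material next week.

People usually trust those controls, but distant labelling also needs enzyme and substrate. Under your conditions, the strongest signal can land on basement membrane micrometres from the bait.

Before collecting, co-stain bait and biotin and image from lumen to matrix. Try 500, 50, 40, 20 and 10 µM substrate with everything else fixed, or quench after 15 seconds. Keep a condition where the two peaks coincide and signal remains reliably detectable. Your images must decide the dose for kidney. Titrate again if you switch to isolated tubules or another compartment.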